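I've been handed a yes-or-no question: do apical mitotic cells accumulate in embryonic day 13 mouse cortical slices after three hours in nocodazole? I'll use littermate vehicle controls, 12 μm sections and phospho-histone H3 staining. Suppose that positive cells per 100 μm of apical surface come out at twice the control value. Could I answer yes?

The count is scaled to something the drug may alter, which can create a false effect if the scale moves in the right direction. Nocodazole can spread the apical surface, by roughly a quarter in brief treatments, and so imitate a loss of mitoses. The evidence across labs is uneven, and someone claiming a decrease should measure that expansion and multiply by it.

But my supposed result is an increase. Spreading dilutes cells, so it can't produce a doubling, and correcting for it would only widen the gap. Nobody is asking me for the exact size.

I'll make the usual density comparison. If the rise holds across litters, I'll answer yes, mitotic cells accumulate.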